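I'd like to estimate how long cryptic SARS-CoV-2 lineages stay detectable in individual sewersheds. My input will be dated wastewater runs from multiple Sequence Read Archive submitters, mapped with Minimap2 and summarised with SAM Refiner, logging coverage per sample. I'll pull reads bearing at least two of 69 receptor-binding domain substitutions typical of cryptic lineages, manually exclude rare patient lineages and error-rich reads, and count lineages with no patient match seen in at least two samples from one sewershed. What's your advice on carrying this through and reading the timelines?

Let's ask what handling could manufacture. Reverse transcriptase, polymerase and sequencers introduce errors, PCR makes chimeras, and untrimmed primers contribute their own sequence. To fool us, these must produce the same unusual linked substitutions in separate samples from one sewershed. Scattered errors rarely do that, and chimeras mostly reshuffle circulating mutations. Carryover, index misassignment or duplicate deposits could repeat a haplotype, but should track batches or accessions. With primers trimmed and distinct collection dates confirmed, artefacts are unlikely to explain many retained lineages.

Now we ask what handling could hide. Filters and clarification discard solids-bound virus, storage fragments RNA, and extraction carries inhibitors. Primers can miss divergent templates, short reads can separate our two substitutions, and community surges dilute the signal. These effects can readily create gaps, but they don't undo positive detections on either side.

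So we can go ahead. We link detections by shared haplotype, allowing gradual evolution, and plot every sample with its receptor-binding domain depth, lineage fraction, submitter and primer scheme. We treat poorly covered samples as missing and flag disappearances coinciding with protocol changes or surges. We then report first-to-last detection spans as minimum persistence among repeatedly detected lineages, censored where they reach either end of sampling.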